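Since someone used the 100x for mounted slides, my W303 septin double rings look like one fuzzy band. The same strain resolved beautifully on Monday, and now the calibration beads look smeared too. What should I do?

The 100x most likely has mounting medium, sealant or incompatible oil on its front lens. Smeared beads put the problem in the optics, so leave your strain alone.

Blot off the oil, then wipe gently with fresh lens tissue moistened with the manufacturer's approved cleaner, using each tissue once. Inspect the lens through an inverted eyepiece, apply your usual oil and image a fresh bead slide, since the old one may now be contaminated. If the beads are sharp, go back to your cells.

If they aren't, focus up and down through one:

- A lopsided or moving flare suggests a bubble or tilted slide, so reapply the oil and reseat the stage insert.
- Rings on one side of focus and haze on the other suggest spherical aberration. Check the oil, use a No. 1.5 coverslip and reset any correction collar to 0.17 mm before fine-tuning.
- A consistent stretch in one direction may mean a DIC prism was left in, so slide it out.

If you find hardened mountant, a scratch or persistent blur, ask the facility manager to arrange service, and don't scrape the lens or try stronger solvents. Meanwhile, a 60x or 63x oil objective with an NA near 1.4 should resolve the double rings, provided your pixels are about 100 nm or smaller at the sample.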